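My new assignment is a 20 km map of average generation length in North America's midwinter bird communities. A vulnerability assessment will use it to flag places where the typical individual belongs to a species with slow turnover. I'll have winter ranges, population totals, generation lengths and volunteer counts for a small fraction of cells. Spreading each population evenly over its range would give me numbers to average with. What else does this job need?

It needs a plainer baseline first: the sum of generation lengths in a cell divided by the number of species. For these birds, equal weighting usually follows averages over counted individuals better than population per unit range does. Generation length is on average barely related to local abundance, so I suspect my densities would mostly contribute error.

I'll make both maps and test them at count sites used in neither. The target there is Σ(count × generation length) / Σ(count), with the same species set, and with counts left unrounded and corrected for effort and, if possible, detection. Then I'll regress mapped on observed values.

I shouldn't expect much more than a third of the variation explained. Slope matters too, since it should be one and tends to fall below half. A map that flat would make the slowest communities look fairly ordinary.

I'll use equal weights unless the weighted map clearly wins. If both fit poorly, I'll request local counts before anyone ranks places by vulnerability.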